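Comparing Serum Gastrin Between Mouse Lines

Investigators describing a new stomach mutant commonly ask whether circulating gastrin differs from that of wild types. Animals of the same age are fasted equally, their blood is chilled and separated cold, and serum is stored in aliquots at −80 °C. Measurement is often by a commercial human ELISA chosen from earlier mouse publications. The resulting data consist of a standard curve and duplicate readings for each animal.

Similar readings in the two groups are interpretable only if the assay can detect raised mouse gastrin. A published human kit may fail to do so even in established hypergastrinaemia. Evidence of this is limited to one ELISA, so each kit should be judged on its own performance.

The decisive test is a biological positive control. Assay sera from several mice known to have high gastrin, such as acid-deficient mutants, beside matched normal sera. Estimate their ratio as exp(mean ln positive − mean ln normal), using Welch's method on the logarithms for the confidence interval. Proceed to the experimental groups only when the controls separate by approximately the expected amount. Absent or greatly reduced separation calls for a mouse-validated radioimmunoassay on reserved aliquots.

Spike recovery and serial dilution remain useful, particularly dilution of high mouse serum into the normal range, which probes sensitivity to modest changes. Neither replaces the control animals. Recovery of human peptide does not establish recognition of the mouse hormone, and an unrelated cross-reactant may give a perfectly linear dilution series.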